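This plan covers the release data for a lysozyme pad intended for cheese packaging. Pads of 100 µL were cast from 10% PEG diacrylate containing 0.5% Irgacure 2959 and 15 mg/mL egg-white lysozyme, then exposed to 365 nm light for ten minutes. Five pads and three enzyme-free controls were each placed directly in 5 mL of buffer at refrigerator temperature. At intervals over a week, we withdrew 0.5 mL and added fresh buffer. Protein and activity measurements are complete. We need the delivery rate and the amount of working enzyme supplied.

The first decision is whether the amount cast is a fair basis for calculating release. Photocuring can eliminate nearly all detectable release when a protein is present at tens of micrograms per millilitre, apparently because radicals consume a limited quantity of it. A concentrated stand-in can conceal that loss. Here lysozyme is itself the product, and its working concentration is hundreds of times higher, so such a loss should be a small share of the load. We will keep direct encapsulation and analyse it conventionally.

1. Take the initial mass as 15 mg/mL multiplied by 0.1 mL, or 1.5 mg per pad.
2. Subtract the time-matched control signal from every protein reading, because substances leaching from the polymer can interfere with the assay. Obtain concentrations from a lysozyme standard curve.
3. Account for partial sampling. The mass released by a given time equals the current concentration multiplied by 5 mL, plus the sum of all earlier concentrations multiplied by 0.5 mL.
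4. Express that mass as a percentage of 1.5 mg, and draw a curve for every pad.
5. Divide each increase in mass by the elapsed time to give the delivery rate. Interpolate the time at which half the load has left, or state that this point was not reached.
6. Apply the same sampling correction to the activity measurements to find the total enzyme units delivered. Compare units per milligram with those of unprocessed lysozyme from the same lot.
7. Summarise rate, final recovery and activity as means with 95% confidence intervals across the five pads.

If the curves are still rising on day seven, we will describe release as unfinished. High recovery with preserved activity can be accepted at face value for this formulation in buffer. Performance on cheese will require its own test.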